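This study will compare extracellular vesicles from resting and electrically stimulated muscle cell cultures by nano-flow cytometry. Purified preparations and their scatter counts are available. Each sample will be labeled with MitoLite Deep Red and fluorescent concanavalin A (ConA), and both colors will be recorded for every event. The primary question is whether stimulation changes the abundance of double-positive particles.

Only samples that receive MitoLite before ConA will enter the primary analysis. Joint addition can almost eliminate MitoLite detection even though the labels have distinct targets, making both groups appear nearly negative. We will therefore incubate with MitoLite for one hour at room temperature in the dark, add ConA without a wash, and continue for a second hour.

The interference is known from particle tracking, remains unconfirmed by cytometry, and has no established optimal interval. We will first divide a preparation from each condition into replicate unstained, single-dye, joint-addition and staggered-addition aliquots, matching volumes, concentrations and dye exposure times.

For each channel, we will calculate:

Retention = (positive events / scatter events after dual staining) / (positive events / scatter events after single staining).

A shortfall beyond replicate variation will prompt a longer MitoLite incubation or a lower ConA dose before the main run. Retention will be reported by condition so that unequal dye loss is not mistaken for a stimulation effect. Double positives will be given separately as shares of MitoLite-positive and ConA-positive events.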